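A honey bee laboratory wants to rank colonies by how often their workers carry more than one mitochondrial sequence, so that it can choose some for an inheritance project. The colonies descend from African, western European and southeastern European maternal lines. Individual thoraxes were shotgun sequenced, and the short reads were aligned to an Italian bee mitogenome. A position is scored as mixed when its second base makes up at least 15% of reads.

Consider a position covered by M mitochondrial reads and N reads from nuclear copies carrying another base. If alignment retains fractions a and b of these, the nuclear base appears at frequency

f = bN / (aM + bN).

Where a bee differs sharply from the reference, a may fall while b does not. For illustration, take N/M = 0.03 and b = 1. With a = 1, f is about 3%, but with a = 0.1 it is about 23%, enough to be scored.

Deeper sequencing multiplies M and N equally, leaving f unchanged. Stricter mapping quality cannot recover lost reads. Because a is local, low average divergence offers no guarantee either. The ranking could thus favor colonies merely for being distant from the reference.

The remedy is to restore a. Assign lineages from a coding-region tree, choose a complete reference near each lineage's root, and realign each bee to its own before scoring or excluding anything.

This mechanism is plausible but untested. Measure the bias by aligning every bee to each reference separately with unchanged settings, looking for lower counts on matched references.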